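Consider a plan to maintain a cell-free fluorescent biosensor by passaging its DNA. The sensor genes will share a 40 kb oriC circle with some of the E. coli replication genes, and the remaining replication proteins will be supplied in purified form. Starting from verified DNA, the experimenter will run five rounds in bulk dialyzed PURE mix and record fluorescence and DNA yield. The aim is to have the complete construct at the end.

Most people would keep transferring as long as the signals stay high. Neither signal shows DNA length, however, and large self-replicating circles can accumulate smaller byproducts after about two rounds.

Check this construct by running duplicate series with and without 8% (w/v) dextran 200,000, the first remedy to try. Supply it on both sides of the membrane throughout, and compare every round on one 0.5% agarose gel. If smaller bands appear even with dextran, restart from verified DNA, using fewer rounds or compartments. If neither condition shows them, dextran is optional. If they appear only without it, keep the dextran and continue monitoring each round.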